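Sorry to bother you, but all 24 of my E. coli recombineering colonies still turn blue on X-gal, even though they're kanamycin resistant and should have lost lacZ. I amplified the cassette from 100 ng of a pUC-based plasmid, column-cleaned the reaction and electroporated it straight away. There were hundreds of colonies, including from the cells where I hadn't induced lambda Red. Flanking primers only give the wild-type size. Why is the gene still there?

Your colonies almost certainly carry the template plasmid, leaving lacZ untouched. Column cleanup doesn't remove plasmid, and hundreds of colonies without Red induction show that resistance didn't require recombination. A miniprep, or a patch on ampicillin if the backbone carries that marker, will confirm it.

Repeat the PCR with 0.1 to 1 ng of template, digest with DpnI for one to two hours at 37°C, and gel-purify. Electroporate about 100 ng into freshly induced cells, recover for two hours, and plate on 25 µg/ml kanamycin with X-gal and IPTG. The uninduced control should be nearly empty. Restreak white colonies and check both junctions.

If background persists, use an R6K template such as pKD4, which cannot replicate without pir.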